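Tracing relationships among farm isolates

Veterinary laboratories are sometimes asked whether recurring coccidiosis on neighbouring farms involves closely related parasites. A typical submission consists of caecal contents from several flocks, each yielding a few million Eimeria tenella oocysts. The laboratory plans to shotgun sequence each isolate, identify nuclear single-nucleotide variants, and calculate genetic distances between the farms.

Genetic distances require sites that are adequately covered in every isolate, and that coverage can depend heavily on the extraction date. Promptly processed oocysts often look clean and give abundant DNA, yet may produce almost no parasite sequence. About five weeks of storage can multiply nuclear depth by a few dozen, probably because residual host and bacterial DNA degrades. Little of this gain has appeared when sporulation ends. Delay costs practically nothing in organellar reads, because nuclear replication during sporulation at least keeps pace with that of the organelles.

1. Clean each isolate on its harvest day and agitate it in 2% potassium dichromate at about 21°C. Handle dichromate as a carcinogen and collect its waste.
2. Examine it on day three, expecting about 90% sporulation.
3. Continue incubation until about five weeks after harvest. This is the decisive step, and early freezing is likely to defeat it.
4. Remove the dichromate by washing. Bleaching is a reasonable addition but is not known to replace storage.
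5. Disrupt the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, and purify the DNA.
6. Compare the yield with 0.5 µg per million sporulated oocysts. A large surplus points to foreign DNA regardless of absorbance ratios.
7. Obtain the nuclear mapped fraction from a shallow pilot. Expected depth is reads × trimmed read length × that fraction ÷ 53 Mb. Even aged samples can lose many reads, so without a pilot allow about 30 million for a depth approaching 20×.
8. After sequencing, check the mapped fraction and classify unmapped reads. Calculate distances only from sites well covered across isolates.

Support for this schedule is narrow. The mechanism, refrigeration and longer storage remain untested, and demonstrably pure preparations may gain little. To establish the timing locally, assay weekly aliquots by qPCR and extract when parasite nuclear copies per nanogram become steady.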